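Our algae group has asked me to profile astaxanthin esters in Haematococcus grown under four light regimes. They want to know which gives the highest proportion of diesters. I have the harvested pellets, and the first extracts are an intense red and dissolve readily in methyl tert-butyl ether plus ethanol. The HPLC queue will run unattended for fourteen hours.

My first instinct is amber vials in a chilled tray. Yet cooling could be my biggest error: another carotenoid diester, zeaxanthin dipalmitate, can shed around a tenth of its signal hourly at 10 °C in this solvent, apparently by crystallizing. That would make my later cultures look poor in diesters. I'll use 20 °C and let 0.1–0.2% butylated hydroxytoluene handle oxidation. I don't know whether astaxanthin esters behave similarly, so I'll first follow my darkest extract with hourly injections for fourteen hours, checking that its diester areas hold.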